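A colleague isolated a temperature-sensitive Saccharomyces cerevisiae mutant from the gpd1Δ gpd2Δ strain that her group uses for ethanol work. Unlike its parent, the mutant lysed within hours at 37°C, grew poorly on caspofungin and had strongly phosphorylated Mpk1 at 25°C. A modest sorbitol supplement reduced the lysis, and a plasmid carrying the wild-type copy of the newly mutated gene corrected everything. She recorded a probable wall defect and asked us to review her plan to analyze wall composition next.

The customary reading of these phenotypes is a weak wall, and its flaw is that excess internal pressure produces them too. Yeast that accumulate glycerol can burst when heated even though they have reinforced their walls, and complementation cannot tell the causes apart. Ordinarily we would ask for Zymolyase lysis kinetics, an intracellular glycerol measurement and a test of whether blocking glycerol synthesis cures the mutant.

Her strain, however, already lacks both GPD1 and GPD2. The route that would supply the excess glycerol is closed, and the phenotypes appear anyway. A single deletion would have left doubt, because the remaining gene can supply enough glycerol to sustain lysis. With both gone, her reading is the right one, and glycerol efflux assays or fps1Δ crosses would add nothing useful.

She should go ahead as follows.

1. Grow the mutant, its immediate parent and the complemented strain to log phase at 25°C in the same medium. Using that parent keeps the effects of the background out of the comparison.
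2. Harvest independent cultures of each, both before a temperature shift and shortly afterward, while most cells are still intact.
3. Isolate and wash the walls, then measure glucan, mannan and chitin relative to cell dry mass.
4. Check that any difference disappears in the complemented strain.
5. Localize the protein and follow up whichever wall component is deficient, bearing in mind that extra chitin is often a response to damage elsewhere in the wall.

The strong Mpk1 signal shows that the cells can activate the wall integrity kinase, so she has no reason to start with a search for an upstream signaling failure. Her notebook entry can stand, and the composition work can begin.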